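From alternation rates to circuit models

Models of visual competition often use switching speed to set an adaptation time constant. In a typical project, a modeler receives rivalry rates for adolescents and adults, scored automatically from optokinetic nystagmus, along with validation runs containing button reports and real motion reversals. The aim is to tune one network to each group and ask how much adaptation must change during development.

Networks tuned to raw rates will probably differ too little. Nystagmus scoring can overcount slow alternators and undercount fast ones despite correlating well with reports. Constant false detections plus proportional misses would do this without any special loss of brief percepts.

Because support for this account is limited, check it locally. Regress scored rates on reported rates, confirming slope h and intercept f against the real reversals. Tune the networks to (scored rate − f)/h, using separate coefficients if the groups' errors differ. Bootstrap observers through calibration and tuning, and present raw and corrected fits.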